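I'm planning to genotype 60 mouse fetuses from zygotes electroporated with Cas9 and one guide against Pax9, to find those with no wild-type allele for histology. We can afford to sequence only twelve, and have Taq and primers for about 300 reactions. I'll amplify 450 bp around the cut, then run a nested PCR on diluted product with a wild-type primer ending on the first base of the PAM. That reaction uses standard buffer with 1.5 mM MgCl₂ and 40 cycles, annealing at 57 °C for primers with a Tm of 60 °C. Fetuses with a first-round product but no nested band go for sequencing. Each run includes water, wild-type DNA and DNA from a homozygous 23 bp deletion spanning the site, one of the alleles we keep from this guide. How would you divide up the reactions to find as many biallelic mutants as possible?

Cas9 usually cuts three bases upstream of the PAM, so your wild-type primer reaches only about four bases past the cut. A 23 bp deletion destroys that binding site, but many of your fetuses will probably carry insertions or deletions of just one or two bases. On those alleles, the primer can bulge around the change and still pair at its 3′ end, allowing Taq to extend it occasionally.

Occasional extension is enough under your conditions. Even diluted first-round product contains a great many templates, annealing at 57 °C is forgiving, and each misprimed product gives rise to perfectly matched copies. After 40 cycles, I would expect many true biallelic mutants to give a band like wild type and be discarded. Your deletion control would stay blank throughout, making the assay look sound. I am fairly confident of this risk, although results differ between labs, and its size depends on the sequence and the alleles this guide favors.

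Failed DNA preparations are less worrying because you require a first-round product, and the water control should reveal general contamination. Sequencing will check the fetuses you select, but cannot recover those you wrongly rejected. Nor would replicates under the same conditions help, since they would repeat the same error. The spare reactions are better spent making the assay discriminate.

I would use about 70 reactions for the first round with controls, then 60 to tune the nested step before screening. Take the smallest indel among the other alleles you keep, ideally a homozygous single-base change, and compare it with wild type and the 23 bp deletion. If none is small, a synthetic template will do. Try higher annealing temperatures, greater dilutions and roughly 15 to 25 cycles, choosing conditions where the small indel stays blank but a mixture containing one tenth wild type still shows. That mixture guards against making the test too insensitive for mosaics.

Then spend about 140 reactions screening all 60 in duplicate with those controls, leaving 30 for repeats and sequencing templates. Sequence the twelve with a good first-round product and the weakest nested signal, taking the blanks first.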